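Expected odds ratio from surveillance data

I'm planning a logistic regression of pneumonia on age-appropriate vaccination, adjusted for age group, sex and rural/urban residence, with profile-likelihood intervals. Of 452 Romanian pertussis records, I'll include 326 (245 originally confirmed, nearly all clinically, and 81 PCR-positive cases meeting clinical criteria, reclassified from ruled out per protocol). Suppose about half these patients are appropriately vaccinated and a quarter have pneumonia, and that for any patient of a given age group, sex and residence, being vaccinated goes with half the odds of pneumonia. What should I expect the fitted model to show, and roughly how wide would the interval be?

Let's build the table first. We have about 163 patients per group and 82 pneumonias. Halving the odds puts roughly 31 among the vaccinated and 51 among the rest, leaving 132 and 112 without pneumonia. We add the four reciprocals and take the square root, giving a standard error of about 0.26 for the log odds ratio.

Now we ask what else each handling step does. Reclassification supplies a quarter of the sample by a different diagnostic route, and those patients might differ in severity or vaccination. To create a twofold association, that route would have to be strongly tied to both after adjustment. But they meet the clinical criteria and are PCR-positive, and we have supposed that the halving holds for any patient of a given age group, sex and residence. Their inclusion therefore gives us no reason to expect another value, whereas dropping them would raise the standard error by roughly 15%. Likewise, clinical confirmation and the exclusion of 126 records affect whom the result describes, without changing the association we have assumed among those included.

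Adjustment also costs some precision, because vaccination tends to track age. We might expect a standard error of roughly 0.27 to 0.30. With 82 events and around seven coefficients, small-sample bias should be slight. A sparse age group could have an unstable coefficient of its own without upsetting the vaccination term, and the profile-likelihood interval should be close to our hand calculation.

We should expect an adjusted odds ratio near 0.5, with a 95% interval of roughly 0.29 to 0.87, about threefold from end to end. The estimate will vary by sample, and the interval should exclude one roughly 70% of the time, so a significant result is likely but not assured.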